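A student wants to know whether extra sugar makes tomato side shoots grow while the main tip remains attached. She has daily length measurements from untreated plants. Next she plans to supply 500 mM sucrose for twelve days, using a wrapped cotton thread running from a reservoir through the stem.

Delivered sugar equals sugar leaving the reservoir minus sugar retained on the thread. At 300 mM or more, crystals can form despite wrapping, making that second term unknown. Diluting changes the treatment, so eliminate the thread.

Trim the bud's leaf to its two basal leaflets and immediately immerse the cut rachis, its central stalk, in the 500 mM solution. Keep it submerged. Because cut surfaces gradually absorb less, recut 0.5 cm after a week. This practice comes from rose, so check tomato uptake by weighing tubes against an evaporation blank.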